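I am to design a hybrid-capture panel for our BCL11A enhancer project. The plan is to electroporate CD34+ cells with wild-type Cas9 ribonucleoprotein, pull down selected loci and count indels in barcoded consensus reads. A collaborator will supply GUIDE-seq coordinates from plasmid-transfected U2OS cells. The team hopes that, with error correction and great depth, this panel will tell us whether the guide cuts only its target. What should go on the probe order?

A capture panel reports only on the loci it has probes for, so my choice of sites matters more than extra depth. Cell-line GUIDE-seq can omit sites that ribonucleoprotein edits in CD34+ cells. Every one of its hits can sit at background in those cells while a few sites found only by prediction carry indels below 1%. Barcodes cannot rescue a locus I never captured.

I therefore need a genome-wide homology search too. I'll use COSMID, allowing up to three mismatches in the 19 bases nearest the PAM, and leave room for dozens of candidates. Those showing no editing in U2OS still get probes.

The libraries must come from replicate CD34+ edits under our intended conditions, with mock-treated cells from the same donor captured alongside. I'll call a locus edited when it repeatedly exceeds its own mock value. If none does, I can report no detectable indels at the captured loci, stating the enzyme and detection limit.

The probe order will cover the target, the collaborator's coordinates and every predicted candidate.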